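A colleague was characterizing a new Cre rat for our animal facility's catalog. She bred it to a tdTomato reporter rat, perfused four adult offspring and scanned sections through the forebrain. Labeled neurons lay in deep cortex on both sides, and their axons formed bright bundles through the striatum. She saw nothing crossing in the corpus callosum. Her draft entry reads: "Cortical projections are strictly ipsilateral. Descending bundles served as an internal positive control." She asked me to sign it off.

I would approve the cell body map and the descending pathway, but not "strictly ipsilateral." Her positive control shows that many axons packed together are detectable. It does not show that a lone, fine axon would be. In addition, any fibers reaching the opposite cortex would be lost among that side's own red processes. Agreement among four rats removes neither difficulty.

The essential addition is a strong label that starts on just one side. She should inject a Cre-dependent AAV encoding membrane-bound GFP into one hemisphere of rats from the same cross. The mouse starting point is 200 nL of AAV2-CAG-Flex-ArchT-GFP with three to four weeks of expression, and she will need to check its spread in the larger rat brain. The series should cover several cortical areas and include large injections. Each outcome should be read against injection size, because labeling only a few cells can easily miss those that cross.

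At each site, she should establish that green somata are also red, sit in the expected layer and are absent from the other hemisphere. She should then follow serial sections through the uninjected cortex, beginning directly opposite the injection, and through the callosum. Branches in that cortex count even if she cannot locate their crossing point.

This concern rests on limited mouse evidence, and her rat reporter may perform well. Seeing whether any green callosal fibers lack visible red signal will test that directly.

Meanwhile, the catalog should say: "Callosal axons were not seen in the reporter cross, which may miss sparse fibers. Contralateral projections remain possible." Should viral tracing be negative too, she can add the regions and injection sizes examined. Reconstructing individual axons filled with biotinylated dextran amine would provide independent support for a stronger statement.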